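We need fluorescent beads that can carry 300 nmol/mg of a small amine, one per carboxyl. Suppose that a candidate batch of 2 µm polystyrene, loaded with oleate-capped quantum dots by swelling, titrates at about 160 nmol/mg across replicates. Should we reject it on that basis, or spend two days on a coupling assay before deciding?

Best answer: You would be letting an inclusive count stand for one of its parts, which generally makes that part look too large. Hydroponic growers meet this when they credit plants with all the manganese that leaves the nutrient solution, although much never enters them.

Your batch may well be affected. Oleate-capped dots accumulate on the bead surface, probably obstructing carboxyls, and can cut coupling to a third of the dot-free value while raising the titration. Anyone needing the actual capacity must bind a reporter to the loaded beads, release it and read the supernatant.

For that bias to spoil a decision, though, it has to make an inadequate batch appear adequate. Yours would fail even on the generous count, since 160 nmol of carboxyls cannot form 300 nmol of amides. A coupling assay could only widen the shortfall. Reject the batch on the titration.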